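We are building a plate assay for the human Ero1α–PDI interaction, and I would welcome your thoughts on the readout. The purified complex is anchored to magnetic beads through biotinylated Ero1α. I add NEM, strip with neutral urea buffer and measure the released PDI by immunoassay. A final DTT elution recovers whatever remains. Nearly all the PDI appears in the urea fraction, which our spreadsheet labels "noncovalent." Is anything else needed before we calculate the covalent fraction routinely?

Yes, you need to find out whether stripping creates the free PDI you are counting. Cys400, the resolving cysteine beside the linking bond, appears inaccessible to NEM while the complex is folded. Once denatured, it can cut PDI loose, potentially sending most of the originally bonded protein into your "noncovalent" column. A readout that stays flat across NEM doses does not exclude this.

First, run the input on a reducing gel to learn how many moles of PDI accompany each mole of Ero1α. Next, prepare complex containing the Cys400-to-alanine mutant, and check that its linked form has wild-type mobility on a nonreducing gel. Put both complexes on every plate, blocking with 20 mM NEM for 10 minutes at room temperature. Using standards in matching buffers, calculate retention as DTT-eluted PDI ÷ (urea-released PDI + DTT-eluted PDI).

If both inputs are about equimolar but only the mutant is well retained, suspect cleavage during stripping. This comparison is essential because the evidence comes from SDS gels and may not transfer exactly to urea. Have the spreadsheet show "minimum covalent fraction" for wild type, plus input ratio and mutant retention. The last can run high by locking in bonds that normally turn over.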